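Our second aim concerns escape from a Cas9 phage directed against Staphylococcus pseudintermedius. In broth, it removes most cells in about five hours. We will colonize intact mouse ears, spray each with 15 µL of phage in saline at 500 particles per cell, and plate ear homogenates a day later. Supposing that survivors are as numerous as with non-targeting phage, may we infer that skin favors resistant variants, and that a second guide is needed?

This inference treats every survivor as a cell that met the lethal agent and withstood it. However, the agent is one that cells must synthesize for themselves, and they are being moved from liquid to open air. Cells that become inactive before making it can survive while remaining fully susceptible.

On an ear, the saline is likely to be gone within some 15 minutes, a small fraction of your five hours. Little Cas9 may ever be made. You would then overestimate resistance and add a second guide that depends on the very same expression.

My concern comes from S. aureus, where Cas9 phage sprayed on skin can have no measurable effect at your dose, although it works in hydrogel. Dehydration probably blocks expression, but that hasn't been measured, and gel may also improve contact. Your species needs its own test.

I recommend applying each dose in about 40 µL of sterile, water-based gel, after checking that the gel leaves both phage and bacteria viable. Leave the layer wet, and find out in a pilot whether it lasts five hours. If it dries or is groomed away, use more in all gel groups. Keep the saline arms, and give each vehicle its own non-targeting control. If the spray is at fault, targeted killing should appear in gel alone. Pursue resistance if the bacteria also survive on ears kept moist.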